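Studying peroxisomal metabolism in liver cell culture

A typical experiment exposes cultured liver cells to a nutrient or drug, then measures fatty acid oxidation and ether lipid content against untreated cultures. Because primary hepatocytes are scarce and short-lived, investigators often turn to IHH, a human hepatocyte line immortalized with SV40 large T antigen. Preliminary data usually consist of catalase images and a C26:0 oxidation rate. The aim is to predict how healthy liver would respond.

Both preliminary checks can look normal in cells with a serious defect. IHH lacks PEX7, the import receptor for proteins bearing peroxisomal targeting signal 2 (PTS2). These proteins remain in the cytosol, leaving phytanic acid α-oxidation and plasmalogens markedly reduced before any treatment begins.

The endpoint should therefore determine the cells. For α-oxidation or PTS2 import, choose HepG2 or control skin fibroblasts. For ether lipids, choose the fibroblasts. HepG2 can contain very little plasmalogen, and a stock qualifies only after its ratio of dimethylacetal to corresponding methyl ester has been compared with fibroblasts in the same assay.

Test the two import routes separately by staining for catalase and peroxisomal thiolase, with HepG2 alongside. Punctate catalase with diffuse thiolase identifies a selective PTS2 defect, whereas two diffuse patterns suggest general import failure. Confirm the cause by PEX7 immunoblotting and amplification of every exon. In IHH, exon 1 is expected to fail.

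This knowledge derives from one stock. Presume that other IHH stocks share the defect until tested, but do not extend that presumption to independently immortalized hepatocytes.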